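Sorting by size tends to undercount the species in a mixture, because near neighbours merge under the expected name.

The death protein gasdermin D illustrates this. Infected macrophage-like cells can cut it into two forms only 1–2 kDa apart, of which just one aligns with the known pore-forming fragment. Treating them as one band overestimates activation.

In polyploid plants, PCR intended to detect an uninterrupted gene can instead amplify a relative of identical length. Plants carrying two interrupted copies then seem to carry only one. Both errors come from accepting position on a gel as identification.

**Worked case**

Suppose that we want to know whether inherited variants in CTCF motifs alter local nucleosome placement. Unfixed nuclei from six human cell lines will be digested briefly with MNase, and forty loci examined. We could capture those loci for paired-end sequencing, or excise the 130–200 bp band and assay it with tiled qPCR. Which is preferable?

The excised band invites the same error, since everything inside it would be called nucleosomal. Bound CTCF sites can release fragments of roughly 122–137 bp, probably protected in part by the factor's complex. A variant that strengthens binding could thus appear to attract a nucleosome. Unlike the plant products, these fragments have no distinguishing sequence, so they need finer sizing, as the blot does.

Sequencing provides this. Map flanking nucleosomes with 162–188 bp fragments, set aside the 138–161 bp core class, and tally 122–137 bp independently. Given the mixed results among laboratories, verify the cutoffs by plotting length against position at strongly bound motifs. Central fragments may include fragile nucleosomes, so assign them only after CTCF ChIP in each line and H3 ChIP after brief and longer digestion.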